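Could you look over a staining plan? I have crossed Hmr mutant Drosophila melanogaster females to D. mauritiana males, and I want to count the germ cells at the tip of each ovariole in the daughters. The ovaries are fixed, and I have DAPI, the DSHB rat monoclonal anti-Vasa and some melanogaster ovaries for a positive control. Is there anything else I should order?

Order a polyclonal anti-Vasa and confirm that it stains germaria of both parental species. Your monoclonal recognizes melanogaster Vasa but misses simulans Vasa, the only form detectable through stage 3 in melanogaster–simulans hybrids, so their occupied germaria can look empty. That evidence is limited, and mauritiana hybrids need their own check, which a melanogaster control cannot provide. Co-stain your hybrids with both antibodies and calculate the fraction of polyclonal-positive germaria that the monoclonal misses. Take your germ cell counts from the validated polyclonal.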